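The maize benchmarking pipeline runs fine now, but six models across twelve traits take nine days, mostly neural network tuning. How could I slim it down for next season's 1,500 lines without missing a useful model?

Take the neural network out of the routine run, unless it has already beaten GBLUP consistently for some trait. With 1,500 lines it rarely does, and your existing results will show whether you have an exception.

I'd run GBLUP on all twelve traits, plus one model for large-effect loci, such as BayesB, and one nonlinear model, such as a Gaussian kernel or gradient boosting. Where a few regions explain much of the genetic variance, screen a tuned random forest too, even for additive or low-heritability traits. Trees can concentrate on those regions, so they can beat GBLUP at your sample size, though whether they do in maize needs checking. Skip it for clearly polygenic traits.

Use identical five-fold splits, and compute the relationship matrices once. Screen with one repeat, then give five to ten repeats only to models that beat GBLUP or come within about 0.02. Adopt a challenger only if it gains around 0.02 to 0.03 consistently on fresh splits.

To avoid missing something, keep the network on two or three contrasting traits, including the one where it did best. Start from this season's settings and cap the search at about 20 trials, with early stopping and pruning of poor trials, all within the training data. Extend it to other traits only if it wins. Removing near-duplicate markers and running traits in parallel will save more time.

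Before committing, replay the reduced pipeline on this season's data and check that it picks much the same top 10 percent of lines. Spend any spare time on multi-trait or genotype-by-environment models, which are likelier to pay off than further tuning.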